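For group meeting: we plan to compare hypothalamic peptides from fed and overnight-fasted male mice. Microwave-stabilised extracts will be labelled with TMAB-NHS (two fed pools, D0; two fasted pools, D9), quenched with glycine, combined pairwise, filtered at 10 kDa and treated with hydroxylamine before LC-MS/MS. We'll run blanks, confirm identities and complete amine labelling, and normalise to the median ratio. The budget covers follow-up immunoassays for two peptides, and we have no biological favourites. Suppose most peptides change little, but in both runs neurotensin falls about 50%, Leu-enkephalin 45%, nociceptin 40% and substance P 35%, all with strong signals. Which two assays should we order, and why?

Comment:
Ranking by effect size would give us neurotensin and Leu-enkephalin, so we should ask whether anything besides fasting could put them on top. Postmortem degradation is unlikely after microwave stabilisation, and filter losses should affect both channels equally because we pool first. Median normalisation is reasonable when most peptides hold steady. Our weak point is that fasted always means D9, so any chemistry peculiar to that reagent would repeat in both runs.

The sequences matter here. Neurotensin has two tyrosines and Leu-enkephalin has one, while nociceptin and substance P have none. NHS reagents can esterify tyrosine, but our hydroxylamine step should reverse that. However, deuterated TMAB is commonly made with labelled methyl iodide, and the light reagent may come from a different route or carry different impurities. Residual iodide, once oxidised, can iodinate tyrosine rings during labelling, before we combine samples. Hydroxylamine would not undo this. Part of the heavy peptide would move about 126 daltons away, and we would read the depleted peak as a response to fasting.

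Our checks would miss that loss. The remaining peptide would be correctly identified, fully labelled on its amines and still intense, with clean blanks. The median would barely move if susceptible peptides were a minority. We do not know that our reagent is contaminated, but the risk applies to precisely our two leaders, and their advantage over the others is slight with only two comparisons.

Nociceptin also lacks histidine, methionine and tryptophan, making its fall the hardest to explain this way. Substance P has a methionine that an oxidant could attack, so it is somewhat less secure, although it offers no ready iodination site.

On the results as described, we would order nociceptin and substance P, with good confidence in the first choice and moderate confidence in the second. Since nothing is labelled yet, we should also reverse the tags in one pair, which costs no extra animals or runs. A real decrease will follow the fasted pool.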